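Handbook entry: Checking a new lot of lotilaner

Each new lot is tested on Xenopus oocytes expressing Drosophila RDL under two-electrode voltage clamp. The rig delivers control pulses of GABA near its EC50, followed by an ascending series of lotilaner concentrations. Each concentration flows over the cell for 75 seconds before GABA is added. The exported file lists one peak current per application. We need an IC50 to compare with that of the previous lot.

1. Check the order of application. Lotilaner can enlarge the first response when it arrives together with low GABA on previously unexposed RDL receptors, with inhibition appearing only on later pulses. Here the drug has a 75-second head start and GABA is near EC50, so that overshoot is not expected and the standard potency analysis applies.
2. Confirm that the control peaks are stable, because rundown would look like extra block.
3. Calculate 100 × test peak / last control peak at each concentration. This removes differences in expression between oocytes. Include the first test response, since it too followed preincubation.
4. Fit each cell with remaining current (%) = 100 / [1 + (concentration / IC50)^h], where h is the Hill slope. Separate fits show how much the estimate varies between cells.
5. Compare the lots using log IC50 values obtained on the same schedule, because exposure time can affect apparent potency.
6. Record the preincubation time and GABA concentration beside the result, so that readers know which conditions it describes.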